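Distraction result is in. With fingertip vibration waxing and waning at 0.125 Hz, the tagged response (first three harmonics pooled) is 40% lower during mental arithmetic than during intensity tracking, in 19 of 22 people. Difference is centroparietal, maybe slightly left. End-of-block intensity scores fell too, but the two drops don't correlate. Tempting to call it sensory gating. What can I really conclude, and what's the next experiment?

You can conclude that the pooled response depends on the task, and 19 of 22 is convincing. Gating, meaning reduced early sensory transmission, isn't established. Continuously rating a stimulus this slow can add harmonic peaks while barely changing the fundamental, so your drop could simply reflect the absence of tracking.

I'd exclude that first, especially if tracking involved a slider, since right-hand use could explain a leftward bias. Attention to the changing intensity, evaluation and anticipation are also candidates. The scalp distribution can't separate these accounts.

Before collecting more, inspect the cycle-averaged waveform, remove any brief repeating transients identically in both conditions, and compare 0.125, 0.25 and 0.375 Hz separately. A drop confined to the harmonics suggests tracking activity. A drop at the fundamental is more promising, but still needs a no-rating control, as tracking may affect it with vibration. Check the neighbouring noise bins too. Arithmetic can alter sweating and breathing, and a higher noise floor alone can lower a noise-corrected response. Your second harmonic, 0.25 Hz, sits right at normal breathing rate.

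The lower ratings could reflect weaker sensation or poorer memory of it. The absent correlation says little, since difference scores are noisy and, with 22 people, even a correlation of zero has a 95% interval of about ±0.4.

Next, I'd run four counterbalanced conditions with identical vibration: passive fixation, attending without movement, silent arithmetic and overt tracking. Start with six two-minute blocks each, collecting ratings and arithmetic answers afterwards. Mask the vibrator's sound and record respiration, EOG and forearm EMG. About 34 participants gives 80% power for a paired effect of 0.5 standard deviations. Make the fundamental your primary measure, including harmonics only if they persist without tracking and estimating them from those blocks. Attention exceeding passive indicates enhancement, arithmetic below passive suggests suppression, and an increase confined to overt tracking points to movement or rating.

To test gating itself, add blocks with occasional electrical nerve probes, several hundred per condition, and compare the early N20 with later components. A reduced N20 with an unchanged peripheral volley would support early gating, whereas purely later changes favour attention or evaluation. If probes are impractical, a vibration carrier near 25 Hz provides a steady-state measure of early somatosensory cortex.

For now, I'd write "task-dependent modulation of the tagged response" and report each frequency separately.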